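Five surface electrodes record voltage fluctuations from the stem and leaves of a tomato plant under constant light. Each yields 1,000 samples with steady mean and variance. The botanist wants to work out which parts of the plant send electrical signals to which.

Suppose one site drives another through y(t) = x(t−1)² + noise, with x zero-mean and Gaussian. Since E[x³] = 0, y(t) is uncorrelated with its driver x(t−1).

A linear autoregression cannot represent this input, so it may weight other channels carrying traces of it. Partial directed coherence (PDC), built from those weights, can then show widespread false links. Phase randomisation erases the proxy associations, plausibly explaining why they test as significant.

Mutual information, I, does detect squared dependence. Therefore, across plausible delays, successively select lags maximising nearest-neighbour conditional information about each target's future, stopping when gains are insignificant. The ratio I(future; driver's selected lags | remaining selected lags)/I(future; all selected lags) defines partial mutual information on mixed embedding (PMIME). Positive values mark links.

Compute both networks. A much denser, conflicting PDC result is suspect everywhere. Yet band-restricted coupling can break PMIME, leaving PDC preferable if that coupling is linear and neither reliable otherwise.

Support for this argument is mixed. Verify per-edge false-positive rates against your significance level in about 100 simulations with linear, quadratic and band-restricted couplings, matching the plant's spectra and record length.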